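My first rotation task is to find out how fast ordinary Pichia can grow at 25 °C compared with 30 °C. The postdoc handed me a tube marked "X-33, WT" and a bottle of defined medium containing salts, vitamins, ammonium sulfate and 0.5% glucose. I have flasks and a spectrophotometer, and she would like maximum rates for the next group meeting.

The natural move is to trust the tube and inoculate that bottle. But X-33 makes histidine poorly because its His4 carries C557G, so I could underestimate both maxima. I will add L-histidine at 40 mg/L to precultures and measurement flasks alike, then fit ln(OD) against time from hourly exponential readings. At each temperature, I will check that twice the dose gives no gain. To speak for ordinary Pichia, I also need Y-11430 (CBS7435), since descent from GS115 left X-33 with more than 70 further mutations.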